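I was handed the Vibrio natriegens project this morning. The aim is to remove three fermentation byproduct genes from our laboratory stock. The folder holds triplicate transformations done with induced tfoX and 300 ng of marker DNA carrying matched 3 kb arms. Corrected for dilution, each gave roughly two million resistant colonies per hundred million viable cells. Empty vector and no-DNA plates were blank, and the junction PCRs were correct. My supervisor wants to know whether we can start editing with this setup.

Counts like these arise when cells build their uptake machinery, draw in the donor and recombine it. Inducing tfoX removes the need for chitin, but genes such as comEA, comEC and comM also require QstR, whose production often depends on quorum sensing. A strain short of QstR can therefore look far worse than it could be. If I had only a few confirmed colonies, I would try a tfoX-qstR plasmid before spending time on a dns deletion.

Here, though, the frequency is 2 × 10^6 divided by 10^8, or 2%. This is already a strong transformer, and it could not reach that level without adequate QstR activity. I would expect little from adding more. I also have no poor performance to explain with a quorum reporter or transcript measurements, and deleting luxO would disturb many genes for no likely benefit. I will use tfoX alone.

My plan is the ordinary one.

1. I will make the three unmarked deletion donors with 3 kb arms amplified from our own stock.

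2. I will induce as before and supply one deletion donor together with the selectable marker, keeping a no-DNA control.

3. I will plate dilutions with and without antibiotic and divide resistant colonies by viable cells, to confirm that the frequency holds in my hands.

4. I will screen resistant colonies by PCR. The number carrying the deletion divided by the number screened gives the co-transformation fraction. I need this because good marker uptake does not establish how often unselected edits come along.

5. I will use that fraction to decide how many colonies to screen and whether to pool the donors or work in successive rounds.

6. I will verify all three loci, cure the plasmid, and check growth and product yield.

I can tell my supervisor that the setup is suitable and order the primers today.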